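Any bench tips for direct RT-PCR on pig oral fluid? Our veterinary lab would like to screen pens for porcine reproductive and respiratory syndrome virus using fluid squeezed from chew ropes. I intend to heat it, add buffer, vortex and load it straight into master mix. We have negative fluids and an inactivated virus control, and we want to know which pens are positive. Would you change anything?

Best answer: Yes, after mixing in the buffer, wait at least five minutes and load only supernatant. With heated, buffered human saliva spiked with inactivated SARS-CoV-2, last-moment mixing delays amplification and erases some positives. Settling prevents some of those misses. That benefit isn't established for your virus or pig fluid, and results vary between labs, so spike several negative fluids and run mixed and settled portions side by side in replicate. Repeatably later or absent signals after mixing mean you're affected. Start with settled samples, and don't clear a pen on one negative.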